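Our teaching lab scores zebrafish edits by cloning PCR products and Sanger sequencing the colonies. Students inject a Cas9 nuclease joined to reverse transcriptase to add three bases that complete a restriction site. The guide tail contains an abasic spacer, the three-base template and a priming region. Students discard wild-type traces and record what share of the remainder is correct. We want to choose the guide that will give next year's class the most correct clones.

Each colony samples one allele, so expected correct clones equal colonies sequenced × edited fraction × correct share among edits. Discarding wild-type traces hides the middle factor. In embryos, the spacer suppresses scaffold-containing alleles without detectably adding exact ones, unlike in human cells. The last factor can thus rise while the product stays flat.

Score correct clones over all sequenced clones. To increase that fraction severalfold, replace the spacer with a homology arm of about 13 nt, which probably aligns the far junction. Few loci have been examined, so try both guides at yours.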